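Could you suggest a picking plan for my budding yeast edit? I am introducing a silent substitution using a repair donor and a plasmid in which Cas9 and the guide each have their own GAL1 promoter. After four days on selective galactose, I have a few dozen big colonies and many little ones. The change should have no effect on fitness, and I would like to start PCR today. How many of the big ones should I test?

Spend your PCRs on the little ones. Your plasmid's two GAL1 copies can recombine, which tends to give big colonies that are poorly edited. Those cells probably keep the marker but lose part of the editing machinery, escaping the burden of Cas9 expression and break repair. Correct clones can therefore be small even with a silent change.

Genotype eight to twelve small, well-separated colonies, since size alone proves nothing. If the vector is untested, add several big ones for comparison. Don't carry this preference over to single-GAL1 plasmids, where size is not known to predict editing.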